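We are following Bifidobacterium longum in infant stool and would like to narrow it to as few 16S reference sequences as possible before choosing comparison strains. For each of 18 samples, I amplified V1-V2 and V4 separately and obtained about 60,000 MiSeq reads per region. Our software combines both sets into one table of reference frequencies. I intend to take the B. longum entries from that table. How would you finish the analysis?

Separately amplified regions rarely give a species the same share of reads, yet joint reconstruction fits those counts as though they should. A surplus in V4 can recruit references predicted to amplify only there, and sequencing errors can recruit close relatives. Your combined list may therefore be broader than a single region's.

Reconstruct each whole sample three times with identical settings: V1-V2 alone, V4 alone and both together. In each run, gather every group of indistinguishable references assigned to B. longum, including minor groups. Split each group's frequency equally among its members, then scale these values to sum to one within the species. With those proportions p, calculate ambiguity = exp(−Σ p ln p), the effective number of candidates.

Report all three values and provisionally use the list with the lowest. Combining helps on average, but expect one region to win for a substantial minority of species.

Choosing the narrowest run is not a validated rule. Before ordering strains, check its candidates against both regions' reads and, ideally, an isolate's full-length Sanger sequence.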